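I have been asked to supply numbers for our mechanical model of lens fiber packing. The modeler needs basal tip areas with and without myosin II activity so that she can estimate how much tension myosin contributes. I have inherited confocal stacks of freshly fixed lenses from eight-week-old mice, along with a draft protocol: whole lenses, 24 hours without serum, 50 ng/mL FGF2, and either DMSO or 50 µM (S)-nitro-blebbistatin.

Her fit will treat my DMSO lenses as normal, so I need to get those right first. The FGF2 looks like a differentiation dose. An intact lens needs only about 1 ng/mL for a day, and tips already pack more tightly at 5–25 ng/mL. I can only extrapolate to 50, but any compression from the medium would end up in her tension estimate. Leaving FGF2 out would not help, because the hexagons deform and stress fibers appear.

I will put 1 ng/mL in both arms, which is 10 µL of 1 µg/mL stock per 10 mL. I will also lower the drug to 40 µM and check for toxicity, since 50 µM makes fibers abnormal and she could mistake damage for relaxation.

These doses have mainly qualitative support, and she needs actual areas. Before exporting anything, I will align DMSO and fresh stacks at the equatorial fulcrum and compare tips at matching positions. If they disagree, I will try 0, 0.5, 1 and 5 ng/mL and adopt the closest match.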